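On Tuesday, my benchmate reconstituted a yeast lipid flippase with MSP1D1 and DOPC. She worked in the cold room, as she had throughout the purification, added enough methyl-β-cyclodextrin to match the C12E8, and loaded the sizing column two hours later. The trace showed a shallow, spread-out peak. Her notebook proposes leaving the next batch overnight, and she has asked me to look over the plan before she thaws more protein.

I would change the temperature and shorten the wait. Although DOPC stays fluid in the cold room, cyclodextrin produces fewer, more uneven discs there, probably because lipid exchange lags behind detergent capture. She should not count on extra hours to repair that. She should prewarm the mixture for 5 minutes at 30 °C, mix in the cyclodextrin in one portion, hold it there for 10–15 minutes, and chill afterwards. The size of the gain is unknown for protein-loaded discs, so she should first check an aliquot for peak sharpness and retained activity.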